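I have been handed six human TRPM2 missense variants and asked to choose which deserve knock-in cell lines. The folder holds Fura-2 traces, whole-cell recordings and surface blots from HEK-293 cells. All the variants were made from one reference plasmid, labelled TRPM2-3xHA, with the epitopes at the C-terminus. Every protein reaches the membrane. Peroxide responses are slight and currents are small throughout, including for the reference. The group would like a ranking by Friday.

A ranking needs a working reference, and I doubt that I have one. Three HA copies on the end of human TRPM2 nearly silence its peroxide response and take away much of its ADP-ribose current. The protein still gets to the surface, so these blots cannot reassure me. If I simply normalize to the reference, a damaging variant could look harmless because both are already near the floor. The ranking has to wait for new constructs.

First, I will check that the last channel codon joins the first HA repeat in frame, then introduce a stop immediately after that repeat in all seven plasmids. This is the change that should recover most of the reference's function. Sequencing must confirm each variant and show the spare repeats beyond the stop. I won't gamble on a flexible linker, which is untested. The tag probably disturbs the NUDT9H gating domain, but whether through length, charge or conformation is unknown.

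Second, I will validate the shortened reference against untagged TRPM2 and mock transfections. Support for the rescue is limited, especially from patch clamp, so I need my own comparison. I will image with 10 mM H2O2 and record at both 0.2 and 0.6 mM ADP-ribose, keeping free pipette calcium at 1 µM. For each cell, current density is peak current divided by capacitance.

Third, I will redo the biotinylation, since the old blots cannot tell me whether one epitope is detectable. A weak band will mean more protein or better blotting conditions, with the tag left at one copy.

Finally, I will run the variants through those assays and rank them against the validated reference, taking surface abundance into account. If that reference falls clearly short of untagged channel, I will compare untagged variants instead. On Friday, the group gets this plan.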